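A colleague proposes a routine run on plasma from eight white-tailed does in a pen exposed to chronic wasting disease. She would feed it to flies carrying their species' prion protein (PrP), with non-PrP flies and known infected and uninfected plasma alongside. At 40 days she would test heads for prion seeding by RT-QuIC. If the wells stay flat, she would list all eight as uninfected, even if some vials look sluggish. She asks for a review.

Flat wells would not clear these does. Infected deer plasma makes deer-PrP flies lose climbing ability and die sooner while their heads remain negative, so the sluggishness could be her signal.

She should measure climbing repeatedly and record deaths, starting with the known plasmas under code. A doe is presumptively positive if her plasma speeds decline relative to uninfected plasma in PrP flies only. Negative RT-QuIC must never cancel that finding. Since we cannot yet say how often such calls are wrong, she should confirm each by immunohistochemistry on the doe's lymphoid tissue.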